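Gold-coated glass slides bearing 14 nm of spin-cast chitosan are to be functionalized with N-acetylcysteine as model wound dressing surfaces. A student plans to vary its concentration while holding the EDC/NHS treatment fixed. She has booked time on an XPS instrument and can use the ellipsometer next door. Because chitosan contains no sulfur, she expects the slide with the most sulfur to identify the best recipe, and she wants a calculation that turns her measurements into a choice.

Begin with the places sulfur can end up. Thiol and disulfide appear near 164 eV, gold thiolate near 162 eV, and oxidized sulfur or MES residue at 168–169 eV. Thus

S(total) = S(164) + S(162) + S(168–169).

Chitosan is held only by adsorption, whereas thiols bond strongly to gold. Surplus reagent can apparently evict the film, so the total may peak on a stripped slide.

Next consider the substrate. Under a uniform layer of thickness d, gold intensity at normal emission follows I = I₀ exp(−d/λ), with λ a few nanometers. Modest thinning therefore raises gold substantially, and both changes show before the weak thiolate peak does. Integrity must consequently be judged first, which gives this procedure.

1. Treat slides with 0.4–20 mg/mL thiol, 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. Verify a pH near 6.5 after all additions, since acid also removes chitosan. Include buffer-only, EDC/NHS-only and thiol-only controls.

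2. Measure dry thickness. A value below the buffer-only control means loss. A value below only the EDC/NHS control may just mean fewer EDC adducts.

3. Quantify XPS with Au 4f included. Expect a few tenths of a percent gold at most from intact films. More gold together with thinning signals detachment.

4. Fit S 2p, and reject slides showing either film loss or thiolate. Assign them no degree of substitution, because even their 164 eV sulfur may not be attached to polymer.

5. For the others, compute S(164) = S(total) × the 164 eV area fraction. Select the lowest concentration on its plateau, comparing with the thiol-only control to assess adsorption. Nitrogen, amide bands and contact angle cannot confirm grafting, because EDC/NHS alone changes them.

6. Soak the selected coating for a week in phosphate-buffered saline at 37 °C, then remeasure thickness and sulfur.

A reasonable first guess is 4 mg/mL, but the evidence is narrow, sulfur is near the detection limit, and displacement is inferred. Her own series should decide.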